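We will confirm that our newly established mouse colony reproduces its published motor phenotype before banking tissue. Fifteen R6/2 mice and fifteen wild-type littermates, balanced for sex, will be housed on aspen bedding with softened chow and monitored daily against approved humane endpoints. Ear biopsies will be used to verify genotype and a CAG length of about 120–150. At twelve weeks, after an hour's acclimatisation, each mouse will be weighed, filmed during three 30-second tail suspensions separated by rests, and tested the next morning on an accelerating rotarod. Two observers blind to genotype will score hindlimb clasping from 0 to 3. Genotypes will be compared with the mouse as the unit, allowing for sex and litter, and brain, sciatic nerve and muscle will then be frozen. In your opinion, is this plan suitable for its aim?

My first question is whether these mice should be visibly affected on the chosen date. R6/2 animals with roughly 120 to 150 repeats normally show clear clasping and poor rotarod performance by twelve weeks. Repeat length can drift between generations and shift the phenotype, but the ear biopsies address that. Ear tissue will not capture expansion within the brain, which does not matter for confirming the inherited allele.

Next I consider whether husbandry could create or hide a difference. Aspen lacks most of the aromatic compounds that make some softwood beddings induce liver enzymes, and I see no plausible route from it to clasping. Softened chow supports hydration and weight in impaired mice. It may modestly improve their condition, but it will not remove the neurological deficit, and it makes weakness from underfeeding less likely. Some animals may approach humane endpoints by twelve weeks, although daily monitoring covers their welfare and a few losses should not conceal so large an effect.

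Handling deserves thought because R6/2 mice can have seizures when stressed, and tail suspension could also tire them. Here the suspensions are brief, follow acclimatisation and are separated by rests, with the rotarod left until morning, so carryover should be small. Body weight affects rotarod performance, but it is recorded, and lighter transgenic mice would, if anything, have an advantage. A first exposure to the rod mixes learning with coordination, which would matter for dissecting mechanism but hardly for confirming impairment alongside clasping. Exercise may briefly alter gene expression in brain and muscle, yet both genotypes undergo the same short test, and no stated use of the tissue depends on a resting baseline.

I consider the plan suitable and would go ahead as written. The risk that housing, handling or testing would produce a false confirmation, or hide the expected phenotype, seems low, and I am quite confident that the results will show whether this colony is behaving as it should.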